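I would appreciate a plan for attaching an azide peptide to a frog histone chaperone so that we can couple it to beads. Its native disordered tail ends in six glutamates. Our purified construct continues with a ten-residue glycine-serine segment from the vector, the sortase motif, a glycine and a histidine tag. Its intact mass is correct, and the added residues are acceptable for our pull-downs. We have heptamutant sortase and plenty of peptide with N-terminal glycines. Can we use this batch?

Yes, use the protein you have. Glutamate runs can impede sortase when they sit immediately before the recognition motif, even in a disordered region. In your construct, ten glycine and serine residues occupy that position, so the junction is already uncharged and flexible. The customary glycine after the motif is present as well, and there is no reason to reclone.

1. Mix a small reaction containing 50 µM chaperone and 10 µM sortase at room temperature. A buffer at pH 6.8 with 50 mM NaCl is a reasonable start if your protein tolerates it.

2. Include the azide peptide itself at the level you will use for the whole batch. If solubility permits, 10 mM provides a 200-fold excess. Lower amounts may take longer or leave more starting material.

3. Quench an aliquot every 30 minutes, continuing for up to four hours. With your junction and abundant peptide, the reaction may be finished by the first sample. That expectation comes from few proteins and conditions, so let the aliquots settle it.

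4. Deconvolute each intact mass spectrum and total the areas for ligated protein, unreacted protein and any hydrolyzed protein. Add solvent satellites, such as acetonitrile at +41 Da, to the appropriate parent. Conversion is the ligated area divided by that total.

5. Run the remaining batch at the same concentrations and stop at the earliest time on the plateau. Remove the sortase promptly to limit hydrolysis, and clear away free peptide, which would otherwise compete for the reactive groups on your beads.

6. Test histone binding alongside native chaperone, because the correct mass does not establish that the product works.

If conversion is high and binding is preserved, proceed with bead coupling in your usual way.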